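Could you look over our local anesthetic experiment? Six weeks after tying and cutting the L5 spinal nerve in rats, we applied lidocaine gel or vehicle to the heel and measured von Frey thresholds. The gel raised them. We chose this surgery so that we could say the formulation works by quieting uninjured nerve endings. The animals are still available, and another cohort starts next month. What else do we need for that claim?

You need to establish whose endings lie under the gel. Cut L5 axons can detour around a secure knot, respond to sciatic stimulation within two weeks, and return to the paw in three to four. Your lidocaine may therefore have reached regenerated endings too, and thresholds cannot separate the two populations.

Use the current rats for a terminal check. Under the dissecting microscope, look ventral to the suture for new nerve, which starts out almost transparent and later turns white. Then divide the L5 dorsal root into centrally cut filaments 30–50 µm thick. Work through most of the root while stimulating the sciatic nerve and probing the untreated heel. Sciatic responses demonstrate reconnection, and heel responses put L5 endings at your application site.

In next month's cohort, test the gel during the first week, well before regrowth should arrive. In a subset, inject DiI into the paw just after transection and look for labeled L5 ganglion neurons at week six.

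Unless you exclude L5, write that the gel may act on spared afferents, regenerated afferents or both. Finding regenerated endings would not itself show that they drive withdrawal.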